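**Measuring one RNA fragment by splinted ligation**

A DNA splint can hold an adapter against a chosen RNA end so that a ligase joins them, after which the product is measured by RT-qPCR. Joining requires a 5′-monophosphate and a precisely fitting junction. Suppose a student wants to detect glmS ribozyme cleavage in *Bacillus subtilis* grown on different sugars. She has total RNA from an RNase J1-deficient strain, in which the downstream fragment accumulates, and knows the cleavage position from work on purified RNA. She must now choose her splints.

The splint for untreated RNA should fit a fragment beginning at +3, where +1 is the first nucleotide after the cut. Self-cleavage leaves a hydroxyl at +1, and the cell cannot be relied on to phosphorylate it. In this background, an activity of unknown identity instead removes two nucleotides, generating a monophosphate at +3. A splint designed from the known cut thus fails twice: the original fragment lacks the phosphate, and the trimmed fragment leaves a gap. Abundant cleavage can appear to be none.

A complete assay proceeds in five steps.

1. Design separate splints for starts from +1 through about +8, since trimming sometimes continues. Calibrate each against a matching phosphorylated RNA, and include reactions without ligase.
2. Test the panel on untreated and kinase-treated portions of each sample. Untreated RNA should give a clear +3 signal and little at +1. Kinase should restore +1. This is the most informative comparison.
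3. Confirm the original end by a method indifferent to phosphorylation, such as end-enriched sequencing with cDNA circularization.
4. Map the upstream fragment's 3′ end in a strain lacking the four known 3′ exonucleases, first removing its cyclic phosphate. It should adjoin +1, leaving two nucleotides between it and the naturally ligatable end. An untrimmed RNase Y or III cut would give adjoining ends that both ligate directly.
5. Repeat with an inactive ribozyme, normalizing to a nearby internal amplicon. Both the +1 and +3 signals should disappear.

The +3 signal reports molecules that have been cut, trimmed and not yet degraded. Because the fraction trimmed has not been established, it cannot be read as percent cleavage. Nor does deleting EndoA, RNase Y, III or J2, YlbF or RppH provide a trimming-free control, as the glmS shift requires none of them. For other hydroxyl ends, wild-type cells or another species, the offset must be determined again with the full panel.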